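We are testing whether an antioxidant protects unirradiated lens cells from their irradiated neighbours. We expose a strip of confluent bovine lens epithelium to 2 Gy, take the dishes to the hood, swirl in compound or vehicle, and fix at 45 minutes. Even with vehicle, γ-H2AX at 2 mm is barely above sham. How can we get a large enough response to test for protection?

Add the compound and vehicle before irradiation, then leave the dishes warm and unmoved in that medium until fixation. Carrying and swirling may be shrinking your response. Cells seem to propagate the signal by releasing fresh messengers, which mixing probably dilutes, and sham subtraction cannot recover that loss.

This is not established for lens cells, so first compare undisturbed vehicle dishes with carried and swirled ones, all fixed at 45 minutes. Choose a distance band beforehand and subtract each group's own sham percentage. Undisturbed excess minus handled excess tells you how much your routine costs.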